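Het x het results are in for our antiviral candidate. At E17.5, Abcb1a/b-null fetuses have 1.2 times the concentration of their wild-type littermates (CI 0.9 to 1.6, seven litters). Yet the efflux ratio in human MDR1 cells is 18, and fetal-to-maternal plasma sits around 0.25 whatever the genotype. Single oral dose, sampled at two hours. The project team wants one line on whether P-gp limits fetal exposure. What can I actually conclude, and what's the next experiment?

I'd tell the team: "P-gp had no detectable effect on fetal exposure in mice at E17.5, two hours after dosing (null/wild-type 1.2, CI 0.9 to 1.6)." A modest effect remains possible, and the human question is open. Even strong substrates may bypass mouse placental P-gp, probably through gap junctions between its two syncytial layers, whereas humans have only one layer.

The 0.25 ratio persists without P-gp, so it could reflect slow equilibration, lower fetal plasma binding or another transporter such as BCRP.

Next, compare mouse Abcb1a/b, human MDR1 and Bcrp transport at concentrations spanning unbound maternal levels, to test for species differences and saturation. Check for low passive permeability and a minimal projection diameter below about 1.4 nm, both provisional pointers to bypass. Measure maternal and fetal plasma binding alongside, since an unbound ratio near one would explain the 0.25.

If mouse P-gp does transport it, repeat the cross at steady state, with fetal brain as a sensitive comparator and paclitaxel as a placental positive control. If both respond but your candidate's fetal plasma level doesn't, suspect bypass. In that case, or if only human MDR1 transports it, move to human placental perfusion.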